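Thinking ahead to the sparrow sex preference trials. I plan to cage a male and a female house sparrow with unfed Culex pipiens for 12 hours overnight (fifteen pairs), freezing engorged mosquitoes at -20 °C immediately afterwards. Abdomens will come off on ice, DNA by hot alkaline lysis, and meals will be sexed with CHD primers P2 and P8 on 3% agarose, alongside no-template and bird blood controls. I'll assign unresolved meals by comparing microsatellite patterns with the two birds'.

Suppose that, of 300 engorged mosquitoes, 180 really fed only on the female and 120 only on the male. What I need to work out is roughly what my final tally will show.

The tally should come out close to 180 female and 120 male meals, or about 60:40, perhaps with a few left unassigned.

P2 and P8 amplify CHD fragments of roughly 300 to 400 bp. A male gives one Z band, while a female gives Z and W bands, which separate on 3% agarose in house sparrows. The error worth sizing up is loss of the W band from a small, partly digested meal. That would make a female look male, and because the lane would look resolved, I would not send it for microsatellites. Erasing the preference would take 30 such errors among 180 female meals, or one in six.

Dropout on that scale needs scarce or badly degraded template, and these meals should have neither. Bird red cells are nucleated, at roughly three to five million per microlitre, and an engorged Culex holds a few microlitres. Each abdomen therefore contains millions of copies of each chromosome, and even a thousandth of the extract supplies thousands. Random allele loss becomes important at around tens of copies or fewer.

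Digestion has also had little time to act. The oldest meal will be 12 hours old when frozen, whereas host DNA generally becomes hard to amplify after about one and a half to three days. Freezing and dissecting on ice limit further damage, and the targets are short. The bird blood controls will confirm that both female bands amplify and separate.

A crude alkaline extract may occasionally inhibit PCR, but blank or faint lanes should arise about equally for meals from either sex. Microsatellite comparison with just two candidate birds should recover many of those. Any remaining losses will trim both counts in proportion, leaving about three female meals for every two male meals.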